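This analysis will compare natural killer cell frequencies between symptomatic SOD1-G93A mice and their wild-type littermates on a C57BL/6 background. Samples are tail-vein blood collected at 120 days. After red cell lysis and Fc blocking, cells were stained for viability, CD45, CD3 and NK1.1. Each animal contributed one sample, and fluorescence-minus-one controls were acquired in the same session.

NK1.1 can mislead in diseased spinal cord, where microglia and macrophages may express it themselves, although reports differ. These samples are blood, which contains neither microglia nor cord macrophages, so the conventional gate is appropriate. We will select live CD45+ singlets with lymphocyte scatter and count CD3−NK1.1+ events as NK cells, setting the boundary with the fluorescence-minus-one control. Routine backgating will check gate placement. Frequencies will be expressed as a percentage of CD45+ cells and compared by Welch's t-test, with one value per mouse. Conclusions will apply to circulating NK cells.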